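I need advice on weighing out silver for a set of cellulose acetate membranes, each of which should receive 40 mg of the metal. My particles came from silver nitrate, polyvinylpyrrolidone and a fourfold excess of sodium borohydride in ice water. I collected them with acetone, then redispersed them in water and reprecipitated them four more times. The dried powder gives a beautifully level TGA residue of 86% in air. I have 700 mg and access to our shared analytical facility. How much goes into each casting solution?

Measure the silver directly before you cast. Dividing 40 mg by 0.86 gives 46.5 mg, but that is only the least you could need. Your reductant turns into sodium borate, which can dissolve at each redispersion and return with each addition of acetone. It also stays in the TGA pan, so a level trace cannot distinguish it from metal.

Borate can account for roughly a fifth of the crystalline material in a well-washed powder. Evidence for that size is thin, so establish your own value as follows.

1. Collect an X-ray pattern from about 5 to 90° 2θ with copper radiation. Inspect the region below silver's first peak, near 38°, for borates such as the hydrate tincalconite.

2. Fit all crystalline phases by Rietveld refinement. The fit omits polymer and amorphous borate, and silver's strong absorption can make its share read low.

3. If the phases are silver and tincalconite, estimate the silver fraction as w = 0.86 × S / (S + 0.69T). S and T are their respective weight fractions, and 0.69 is the portion of tincalconite's mass left after dehydration.

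4. Digest a weighed sample in nitric acid and have silver measured by plasma emission spectroscopy. This is the step that matters most. Divide 40 mg by the measured fraction to get the powder mass for each membrane.

5. Set the assay beside your 86%. Agreement supports a residue of silver alone, while a deficit calls for boron and sodium analysis. Loss below about 200 °C on your trace may be hydrate water, but borate can be present without it.

6. If you need clean particles, ultrafilter them with water alone and assay again.

Coagulating the membranes in water may wash the salt out, whereas films formed purely by evaporation should retain it. Neither route makes up for silver you never weighed in.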